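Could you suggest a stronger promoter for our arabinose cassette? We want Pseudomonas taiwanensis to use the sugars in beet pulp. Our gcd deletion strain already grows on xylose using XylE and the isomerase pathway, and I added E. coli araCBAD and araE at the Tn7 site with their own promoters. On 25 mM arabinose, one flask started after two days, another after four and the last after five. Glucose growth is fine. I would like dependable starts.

Hold off on the promoter, because more expression could make this worse. Such scattered starts suggest that each flask is waiting for a mutant that has disabled something harmful. My first suspect is araE. In your background it can impede arabinose growth even as a single, natively controlled copy, and araCBAD is enough for good growth.

Go back to the unevolved xylose strain and integrate araC and araBAD with their shared promoter region, leaving out araE and its promoter. Meanwhile, streak out each late flask, retest colonies on arabinose, and sequence the cassette from the quick ones. Independent nonsense or frameshift mutations in araE would support my suspicion.

Next, grow the old construct, the new one and the quick isolates side by side for up to a week. You have your explanation if the new strain matches the isolates in both lag and slope of ln(OD) against time. Do run this check, as not every lab sees the same behavior. Only if the minimal cassette fails would I try weak, graded transporter expression, which is unproven here.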